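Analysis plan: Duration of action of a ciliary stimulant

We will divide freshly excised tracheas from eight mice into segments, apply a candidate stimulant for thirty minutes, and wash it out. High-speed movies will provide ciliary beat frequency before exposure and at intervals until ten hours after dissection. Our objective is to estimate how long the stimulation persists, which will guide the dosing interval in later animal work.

Duration will not be defined as time to return to the pre-exposure frequency, because that baseline moves. Without glucose, frequency sinks and the effect would seem too brief. With glucose, it rises by around a third, which could imitate lasting stimulation.

All segments will be dissected and maintained in 150 mM NaCl, 4.15 mM KCl and 10 mM glucose at 37.5 °C. This keeps cilia beating for up to twelve hours without further salts or buffer. If the stimulant requires extracellular calcium or fixed pH, both arms will receive calcium or buffer.

Each mouse will contribute a vehicle segment, washed and filmed on the same schedule. We will calculate log(treated frequency / vehicle frequency) per mouse and time point. Duration will be the time at which the mean ratio returns to within a prespecified 10% of vehicle. Beating-cell counts and bead transport will be reported too, since frequency can look normal in damaged epithelium.

As the bath is only lightly validated, a ten-hour pilot will assess drift, flow, viability and pH against L-15 containing 10% fetal bovine serum.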